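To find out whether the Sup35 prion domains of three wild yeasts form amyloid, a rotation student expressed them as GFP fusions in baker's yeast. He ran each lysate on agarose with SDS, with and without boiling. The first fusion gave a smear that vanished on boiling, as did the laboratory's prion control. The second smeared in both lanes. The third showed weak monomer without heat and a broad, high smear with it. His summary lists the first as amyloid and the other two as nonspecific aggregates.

All three fusions show evidence of amyloid. The student ran the right lanes, but he required new domains to behave like the familiar control, and that requirement excludes especially resistant polymers. He should read each pair together and accept a high smear on either side.

By that rule, the first fusion is conventional. The second is heat-resistant, because polymers remained after boiling. Insufficient heating is an unlikely explanation, given that the control collapsed. The third is also heat-resistant, despite its unpromising unheated lane. Heat may break very large assemblies into pieces small enough to migrate, although this mechanism has not been demonstrated and the pattern is only sparsely documented.

His concern about other kinds of aggregate deserves an independent test, since surviving SDS does not prove an amyloid fold. He should look in the cells for assemblies that bind thioflavin T and remain after 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. The dye matters because gel-like condensates can withstand hexanediol too. Meanwhile, the summary should list three positives awaiting confirmation.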